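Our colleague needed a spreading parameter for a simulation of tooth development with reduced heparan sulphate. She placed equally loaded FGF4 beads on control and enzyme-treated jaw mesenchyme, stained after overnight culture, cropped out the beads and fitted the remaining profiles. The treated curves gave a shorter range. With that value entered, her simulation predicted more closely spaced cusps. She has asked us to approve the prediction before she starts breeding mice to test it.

The breeding should wait, because the prediction treats the fitted range as a property of mesenchyme alone. Digested tissue may also have exhausted its beads sooner. In that case, protein could have travelled freely at first and faded overnight, and the simulation would encode failing supply as poor transport.

She should reopen the uncropped images and compare unsaturated, blank-subtracted signal in a thin band inside each bead's edge. She should also fix both groups together at one, two and four hours, measuring beads and tissue separately. This behaviour is not established for FGF4 in jaw tissue, so those measurements must decide the matter.

After comparing bead signals across treatment and time, she can refit the profiles from times with matching sources and rerun the simulation. If her parameter assumes a steady state, successive profiles must also agree within each group.

Rescaling the overnight curves by remaining bead signal is no validated remedy, since earlier release helped build them. If only depleted samples are available, the cusp prediction lacks a usable tissue parameter.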